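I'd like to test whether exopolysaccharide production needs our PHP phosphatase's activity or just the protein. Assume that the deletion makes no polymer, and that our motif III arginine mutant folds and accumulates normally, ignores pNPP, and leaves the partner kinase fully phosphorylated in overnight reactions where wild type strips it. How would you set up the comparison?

An unstable mutant would be most people's first fear, but yours folds and accumulates properly.

I always pause when a small change is taken to mean "off", since whatever survives it can pass for independence. Lights switched off in an imaging room can still emit radio noise, probably from live power supplies. Among PHP enzymes, a histidine mutant can fail on artificial substrates yet dephosphorylate its kinase, so rescue could mimic scaffolding.

That error requires activity on the native substrate, however, and your mutant has none even overnight. Use standard complementation: put wild type, mutant and empty vector into the deletion, and measure polymer and kinase phosphorylation. Failure to rescue means that catalysis is probably required, while rescue with a hyperphosphorylated kinase supports a noncatalytic role.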